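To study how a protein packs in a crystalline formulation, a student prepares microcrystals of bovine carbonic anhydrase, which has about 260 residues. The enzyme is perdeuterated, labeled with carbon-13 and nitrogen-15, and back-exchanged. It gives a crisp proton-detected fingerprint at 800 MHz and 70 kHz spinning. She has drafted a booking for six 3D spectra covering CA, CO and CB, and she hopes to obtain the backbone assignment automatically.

Question 1: How do her peaks arise, and what does that imply for assignment?

Answer: Magnetization travels from protons through nearby carbons to an amide, where it is detected. Every peak in (H)CANH, (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH thus carries a single carbon shift tagged by an amide. Software collects carbons with the same tag and searches for a matching neighbor. Among 260 residues, tags are often shared and matches are seldom unique. Most of the enzyme could stay unassigned, however crisp the fingerprint looks.

Question 2: How should she revise her booking?

Answer: She should keep all six spectra and add one full pair before starting, since this could lift coverage from roughly a quarter to roughly half. After recording (H)CANH, she should estimate the remaining acquisition times from quick trials. Good sensitivity allows 4D (H)COCANH and (H)(CO)CACONH, perhaps shortened by nonuniform sampling. These reveal CO and CA together for an amide's own residue and its predecessor. Her other option is 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which identify the nitrogens on either side without comparing carbons. Spectra beyond one pair are likely to repay little.

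Question 3: How should she analyze the data and decide when to stop?

Answer: She should describe the eight experiments in the FLYA library and launch ten runs of 15,000 iterations with a population of 50. Suitable tolerances are 0.07 ppm for protons and 0.4 ppm for other nuclei. A shift passes when eight or more runs agree. A residue counts when it has at least two accepted backbone atoms and adjoins another such residue.

The anticipated gain comes from sparse evidence on membrane protein samples, so she should measure her own using subsets of the peak lists. Once coverage levels off, she should check every stretch, preferably against the 4Ds, and continue by hand. No added dimension will reveal amides that are too mobile or remain deuterated.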